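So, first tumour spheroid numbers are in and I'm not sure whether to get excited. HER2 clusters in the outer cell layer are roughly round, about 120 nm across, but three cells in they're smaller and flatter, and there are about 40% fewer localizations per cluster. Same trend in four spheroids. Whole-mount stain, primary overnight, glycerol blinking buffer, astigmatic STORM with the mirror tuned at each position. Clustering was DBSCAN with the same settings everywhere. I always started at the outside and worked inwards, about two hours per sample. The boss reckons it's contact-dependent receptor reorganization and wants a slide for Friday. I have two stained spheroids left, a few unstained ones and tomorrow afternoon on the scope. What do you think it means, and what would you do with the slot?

I wouldn't get excited yet, because technical effects could explain all of it. For the flattening, I first suspect compressed z, especially with an oil objective and fixed astigmatism. Even in glycerol with the mirror tuned, higher-order spherical aberration makes deep spots rounder, so a coverslip calibration squashes clusters. For the lower counts, I suspect antibody penetration, since abundant HER2 soaks up antibody in the outer layer. Next are buffer ageing and bleaching, as you always imaged the inside last, then scattering. With fixed DBSCAN settings, fewer localizations alone can shrink clusters.

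Before tomorrow, randomly discard 40% of the outer localizations and recluster. If they now resemble the inner ones, the shape change needs no biological explanation. Compare photons and background too, as dimmer blinks inside point to optics or buffer.

Tomorrow, first check that known stage steps give the same z shifts in both layers. If they shrink inside, increase the astigmatism with depth, using PSF simulations to find amplitudes that restore your calibration curve. Recalibrating alone won't recover the lost precision.

Then image one stained spheroid from the inside out in fresh, sealed buffer, finishing on a new inner field. If the trend follows time, blame buffer or bleaching. Halve the other, if you can, and image across the cut face, so both layers lie at the same depth. A difference that vanishes there was optical, while one that remains is staining or biology.

To separate those, cryosection the unstained spheroids at about 10 µm and stain the sections, giving every layer equal antibody access. A difference surviving that is worth excitement, though it wouldn't yet prove contact dependence.

For Friday, I'd title the slide “Depth-dependent difference in HER2 signal, controls under way” and show the thinning test and z check.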